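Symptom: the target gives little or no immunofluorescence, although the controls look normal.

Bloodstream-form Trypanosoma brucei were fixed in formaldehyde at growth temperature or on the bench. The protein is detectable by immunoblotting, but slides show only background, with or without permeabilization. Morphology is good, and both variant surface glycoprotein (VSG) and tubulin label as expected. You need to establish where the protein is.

**Possible cause.** The cells were too warm when they met the fixative. Mobile VSG is thought to become cross-linked above shorter proteins, shutting antibodies out. Staining can vanish at 37°C and may weaken at intermediate temperatures.

**Why routine checks miss it.** Triton X-100 strips lipids but leaves the fixed coat behind. VSG and permeabilized tubulin remain stainable regardless of fixation temperature.

**Remedy.** Start again with live cells and get them cold first. Cooling an already fixed sample will not undo cross-links.

1. Precool the centrifuge to 4°C. Ice both the 6% paraformaldehyde and the buffer (PBS, pH 7.5, 10 mM glucose, 40 mM sucrose). Omitting glucose risks VSG shedding.
2. Mix the culture promptly with five volumes of ice-cold buffer.
3. Collect the cells at 4°C and discard the liquid. Wash once more in cold buffer if serum was present.
4. Resuspend gently on ice, add an equal volume of the cold fixative to reach 3%, and keep at 0°C for 10 minutes.
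5. Give two washes, ideally cold, and transfer to poly-lysine coverslips.
6. Move to room temperature, block in 5% BSA plus 0.1 M methylamine for an hour, and stain.

**Verification.** Prepare four samples, fixed at 0°C or 37°C and treated with or without 0.1% Triton. Acquire all images alike. An epitope under the coat should appear only in the cold pair, as the control ISG-70 does. An internal epitope should follow tubulin and need detergent, while an exposed one should follow VSG and appear throughout.

Use a null mutant to establish specificity. A fluorescent fusion, which needs no antibody, can show whether chilling moves the protein. Back up any surface assignment with non-penetrating labelling.

**Scope.** The evidence is qualitative and covers very few proteins, so your antibody may behave differently. This explanation does not apply to procyclic cells, which have no VSG, nor does it mean that cooling uncovers proteins on live cells.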